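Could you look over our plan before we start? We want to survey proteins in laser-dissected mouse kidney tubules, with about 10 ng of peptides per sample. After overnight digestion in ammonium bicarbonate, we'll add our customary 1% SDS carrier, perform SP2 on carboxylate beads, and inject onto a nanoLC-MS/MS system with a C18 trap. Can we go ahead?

You're asking one purification to separate very little target from a great deal of something else. Even slight carryover can then make the target read low. Biochemists see this when an apparently pure protein binds DNA feebly until the bacterial RNA clinging to it, probably blocking the site, is digested away.

In your tubes I'd suspect the SDS, which could leave you with sparse data from laboriously collected tissue. For plant peptides, the tolerable level drops steeply with input: 250 ng survives 5%, while 10 ng loses about three quarters of its identifications at 1%, probably from residue. Kidney needs its own check.

Try swapping SDS for polyethylene glycol, using equal parts PEG 200, 400, 600, 3000, 4000 and 8000 before the beads. In plant digests run with a trap, it can outweigh the clean-up losses altogether. On spare 10 ng aliquots, test 0, 0.01 and 0.1% in triplicate against unprocessed clean digest, and commit your tubules to the lowest dose that gives the full gain.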